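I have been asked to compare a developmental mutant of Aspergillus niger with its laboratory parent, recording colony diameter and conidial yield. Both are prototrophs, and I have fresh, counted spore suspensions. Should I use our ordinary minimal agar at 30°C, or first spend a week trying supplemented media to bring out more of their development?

Unequal nutritional requirements would be the usual worry, but neither strain needs supplements. I do pause over judging a mutant in one easy setting, which can hide a function that is never called on. Grey mould detoxification mutants look nearly normal on detached tomato leaves, possibly because those leaves resist weakly.

For the equivalent trouble here, the trait would have to be unexpressed on my plates. That happens with sclerotia, which this parent essentially lacks on ordinary media but makes on malt extract agar with 1% Triton X-100.

My traits, though, are diameter and conidial yield. The parent grows and sporulates readily on minimal agar, and these measurements belong on detergent-free plates anyway. I will use the ordinary medium, inoculate equal spore numbers, and measure both strains on the same day in three independent runs.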